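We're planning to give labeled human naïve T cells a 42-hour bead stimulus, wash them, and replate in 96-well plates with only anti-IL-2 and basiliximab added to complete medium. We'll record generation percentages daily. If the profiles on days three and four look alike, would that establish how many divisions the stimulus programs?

Percentages can look steady while a population collapses, and collapse is likely whenever the signal you suppress governs survival as well as the behavior you're studying. Your cells will be dying for lack of IL-2. Two similar profiles could thus be two poor samples of the leftovers, giving a burst size that is too high or too low.

For a trustworthy plateau, include 31.6 U/mL IL-2 with the anti-IL-2 (MQ1-17H12, 5 µg/mL) and basiliximab (1 µg/mL). This overshoots their neutralizing capacity, but in these cells it aids survival with essentially no effect on division. Collect absolute live counts, divide the count in generation i by 2^i, and use those values to weight the mean division number. Check it against blockers-only wells while they still hold enough cells, then report its maximum in the IL-2 wells.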